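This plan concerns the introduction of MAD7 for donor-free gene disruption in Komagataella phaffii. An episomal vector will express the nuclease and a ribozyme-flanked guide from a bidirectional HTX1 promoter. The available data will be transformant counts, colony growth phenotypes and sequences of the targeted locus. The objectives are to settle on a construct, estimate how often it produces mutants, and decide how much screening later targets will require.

Construct selection will focus on the combination of nuclear localization signal (NLS) and coding sequence, because it has the largest effect. Carrying over the Cas9 design of human codons with SV40 usually produces almost no MAD7 mutants.

1. The default construct will encode full-length MAD7 without its stop codon, then the K. phaffii Set7 NLS in frame, then a stop. SV40 will be omitted, as combined signals are untested.
2. The gene will be an exact copy of a human-optimized sequence validated with Set7, and the synthesis order will prohibit changes. Even with Set7, editing ranges from modest to nearly complete among human optimizations. Without a validated sequence, we will compare several or use the developer's E. coli-optimized gene, expecting roughly two thirds of colonies to be edited at an easy locus. Any recoded gene will count as a new candidate. Set7 is not universally superior, and a host-optimized gene may do better with SV40.
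3. All candidates will use the developer's E. coli guide scaffold, a choice of secondary importance.
4. Each will be piloted against GUT1. We will score 40–70 randomly chosen colonies for poor growth on glycerol, sequence several, and report the edited fraction separately for each pair.
5. Low editing will prompt review of the NLS and coding sequence along with the guide. Low transformant yield relative to empty vector will be flagged as possible toxicity, without assuming a mechanism.
6. For each new target, we will test several guides and estimate its edited fraction p. A 95% chance of recovering a mutant requires n = ln(0.05)/ln(1 − p) colonies, rounded up.

These preferences have a narrow basis, chiefly one locus in one vector system. Pilot efficiency will be treated as optimistic, and any change of promoter will require a new pilot. Cas9 will be preferred wherever licensing and target sites permit.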